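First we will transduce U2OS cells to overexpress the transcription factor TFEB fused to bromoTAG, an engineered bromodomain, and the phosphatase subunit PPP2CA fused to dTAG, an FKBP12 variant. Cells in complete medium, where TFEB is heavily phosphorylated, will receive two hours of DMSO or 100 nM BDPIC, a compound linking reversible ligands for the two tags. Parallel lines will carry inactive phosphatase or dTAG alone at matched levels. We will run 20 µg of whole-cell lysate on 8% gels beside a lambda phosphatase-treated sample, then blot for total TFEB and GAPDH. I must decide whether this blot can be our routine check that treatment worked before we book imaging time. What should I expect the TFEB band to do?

TFEB in complete medium carries phosphates at many sites, including the mTORC1 targets S122, S142 and S211, and these slow its migration. Recruiting PPP2CA should remove them, provided the compound bridges the two fusions. It could instead occupy each tag separately, but that requires a large excess of free compound, which seems unlikely at 100 nM with both partners overexpressed. Kinases will keep replacing phosphates, yet a tethered phosphatase sees a very high local substrate concentration, and reversible binding lets it visit many TFEB molecules in two hours.

At harvest, washing could remove some compound and allow rephosphorylation, though a brief cold rinse leaves little opportunity. The opposite risk is more plausible. Compound retained in the cells enters the lysate with both fusions, so dephosphorylation could continue in a mild buffer while dilution of ATP stalls the kinases. That would exaggerate the effect, and neither control line would reveal it. Immediate denaturation closes that route.

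On the gel, the tag adds roughly 15 kDa, putting the fusion around 80 to 90 kDa, where 8% acrylamide resolves well. Each phosphate weighs only 80 Da, but the shift comes from altered SDS binding and conformation, so the tag should not hide the loss of many. A total TFEB antibody sees both forms, and whole-cell lysate retains any protein that enters the nucleus. Binding alone might disturb TFEB phosphorylation, but the inactive phosphatase and dTAG-only lines would expose that.

I am fairly confident that BDPIC will shift the TFEB fusion downward into a faster, probably tighter band, approaching the lambda-treated position without necessarily reaching it. Total signal should stay broadly similar, and the DMSO and control lanes should retain the slower form. I would use this blot as the routine check before booking imaging, lysing directly in hot SDS buffer so that the band reflects what happened in the cells.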